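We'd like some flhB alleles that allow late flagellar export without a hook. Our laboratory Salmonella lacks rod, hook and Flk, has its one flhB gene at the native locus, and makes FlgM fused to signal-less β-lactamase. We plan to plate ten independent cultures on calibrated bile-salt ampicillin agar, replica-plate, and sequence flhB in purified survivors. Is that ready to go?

Your readout records arrival without recording the route. That can mislead when the dominant route is blocked, because minor ones then supply the whole result and are mistaken for the intended one.

In this selection, it happens when a second flhB copy masks the common recessive mutants. About half the remaining survivors can then be secY (prl) mutants exporting unchanged reporter through Sec. Others can have partly defective fliQ, fliP or fliR products, letting FliK trigger the switch without measuring a structure.

Your strain has just one flhB, however, so nothing masks the class you want. It outnumbers those rare survivors by roughly a hundred to one or more, and your sequencing will identify it directly. Go ahead as written: plate, replica-plate, purify and sequence flhB, picking from all ten cultures to obtain independent alleles.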